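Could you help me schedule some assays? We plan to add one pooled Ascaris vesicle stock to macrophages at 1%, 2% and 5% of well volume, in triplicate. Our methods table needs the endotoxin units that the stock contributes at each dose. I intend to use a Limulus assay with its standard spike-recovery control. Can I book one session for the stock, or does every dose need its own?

Before relying on one selective measurement, ask whether it must cover things it cannot recognise. A short PCR target, for example, undercounts papillomavirus integration because breaks elsewhere in the viral genome leave it intact. An endotoxin assay has a comparable gap when used to declare worm vesicles free of bacteria, since mycoplasma make no lipopolysaccharide.

Your table, however, asks for endotoxin itself, which is exactly what this assay measures. Organisms that make none leave nothing missing from that total.

Book one session. Multiply the stock's EU/mL by 0.01, 0.02 and 0.05, and report those as the concentrations it contributes to the wells.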